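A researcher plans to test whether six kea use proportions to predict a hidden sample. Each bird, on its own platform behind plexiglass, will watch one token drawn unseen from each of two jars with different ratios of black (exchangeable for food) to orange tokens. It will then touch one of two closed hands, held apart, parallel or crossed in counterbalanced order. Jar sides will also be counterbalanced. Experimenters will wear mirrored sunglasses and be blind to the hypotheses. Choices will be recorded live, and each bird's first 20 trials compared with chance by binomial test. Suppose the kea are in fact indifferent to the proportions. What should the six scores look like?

The score records how often a bird touches the hand that sampled the jar with the higher proportion of black tokens. For an indifferent bird to score well, something else must consistently point to that hand. A preference for a side, a hand or a jar position cannot do so, because counterbalancing makes each correct half the time. The token is concealed, plexiglass limits close inspection, and sunglasses and uninformed experimenters reduce inadvertent signalling.

Live scoring could in principle push ambiguous touches towards the expected answer. However, turning a typical 10 into a significant 15 would require five favourable errors in 20 trials, or half of all the wrong choices. A touch to one of two separated hands is a clear event, so bias on that scale is implausible. Occasional random errors would leave the expected score at 10.

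The jars themselves could offer another cue, since the one with the higher proportion may also contain more black tokens or fewer orange ones. A bird attending to those quantities could score well without using ratios. The counts are not given, and indifference to proportions does not itself imply such a strategy, so this is mainly a limit on interpreting a positive result. Separate conditions matching black counts and orange counts would resolve it.

Birds that take no guidance from the jar contents should therefore give six scores scattered around 10 out of 20, with a standard deviation of about 2.2. A set such as 7, 9, 10, 10, 11 and 13 would be typical, and about 96% of individual scores should lie between 6 and 14. Each bird has about a 2% chance of reaching 15 or more, giving roughly a 12% chance that at least one of the six does. Most likely, none will differ significantly from chance.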